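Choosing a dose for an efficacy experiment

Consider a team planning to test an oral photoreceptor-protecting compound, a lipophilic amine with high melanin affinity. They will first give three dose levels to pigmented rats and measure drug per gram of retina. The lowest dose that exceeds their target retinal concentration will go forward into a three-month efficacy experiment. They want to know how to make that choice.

The choice depends on clean retina. Routine dissection can carry over drug-rich pigment, making an inadequate dose look sufficient. Fix the eyes in 10% neutral buffered formalin for 90 minutes, then lift off the retina, which comes away nearly unpigmented.

Because fixation can depress concentrations, compare weights and drug amounts in whole posterior segments from fixed and fresh fellow eyes of about three dosed rats, and assay the fixative. Record any bias, treat retinal figures as estimates, and advance the lowest dose that clears the target comfortably.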